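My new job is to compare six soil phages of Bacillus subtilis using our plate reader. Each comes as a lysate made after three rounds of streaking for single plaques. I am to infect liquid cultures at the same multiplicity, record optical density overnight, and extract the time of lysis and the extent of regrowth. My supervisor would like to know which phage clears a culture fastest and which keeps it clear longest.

Before naming any curve, I need a de novo assembly of all the reads from the lysate that produced it. The reader only sees cloudiness, and two phages acting together could give a perfectly ordinary trace.

It is tempting to trust the three streaks. But a soil myovirus stock grown on Paenibacillus can come through that many with two unrelated phages in it. I don't know how often this happens with Bacillus, so I should check our six tubes.

I'll aim well above 100-fold coverage, since unrelated genomes assemble apart when each has that depth. Then I'll go through every well-covered contig, including those I wasn't expecting, and examine the reads at suspicious positions. A single phage genome free of mixed bases is enough to treat that tube as one phage.

For any other tube, I'll try recovering each member from a plaque that tests positive for it alone, on a strain free of both. Those stocks will need verification and fresh curves.

I'll run the plate this week with tube numbers as labels and rank phages when the assemblies are back.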